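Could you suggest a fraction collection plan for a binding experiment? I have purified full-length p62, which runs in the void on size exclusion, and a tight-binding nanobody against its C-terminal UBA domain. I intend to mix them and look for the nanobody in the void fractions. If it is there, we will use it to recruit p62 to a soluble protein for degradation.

Collect from the void through the free-nanobody peak, because a UBA binder can dismantle p62 oligomers despite an intact PB1 domain. Run the assembly-defective K7A/D69A mutant as a marker, then titrate nanobody to a saturating excess over wild-type subunits. Check gels for full-length p62 and nanobody at or just before the mutant's position, far later than added mass would predict. Evidence for this rests on one nanobody, so test yours. If it disrupts assembly, your degrader may clear only densely clustered cargo, and your soluble target calls for a binder that preserves oligomers.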